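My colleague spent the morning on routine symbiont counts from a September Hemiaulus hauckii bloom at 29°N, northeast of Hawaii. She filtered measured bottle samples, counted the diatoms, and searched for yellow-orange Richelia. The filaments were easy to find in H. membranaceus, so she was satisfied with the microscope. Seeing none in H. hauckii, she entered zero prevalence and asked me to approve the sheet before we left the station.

That zero should wait. Almost all these hosts could carry red-fluorescing Richelia that filters conceal, even while H. membranaceus shows orange symbionts. Take a gentle tow now, count live cells from many chains on glass, and press the coverslip to release their contents. With red emission visible, score every host containing a trichome with a terminal heterocyst as positive. Report positives over cells scored as prevalence. Multiply that by heterocysts per positive host and this morning's hosts per litre to obtain heterocysts per litre.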